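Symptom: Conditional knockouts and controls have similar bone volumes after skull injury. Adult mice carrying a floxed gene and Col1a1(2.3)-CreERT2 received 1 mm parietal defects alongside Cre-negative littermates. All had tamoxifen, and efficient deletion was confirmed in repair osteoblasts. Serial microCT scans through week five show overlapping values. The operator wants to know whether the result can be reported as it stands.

Likely explanation: The deletion has little effect on the amount of repair, within the precision of the experiment.

Whole-defect measurements can conceal a phenotype when a driver reaches only part of the healing tissue. SMA-CreERT2, for example, mostly spares the dural surface, where more than half of the new bone forms. That situation calls for tracing each surface separately. Here the driver is Col1a1(2.3)-CreERT2, which acts in osteoblasts on the outer surface, at the leading edge and on the dural side. No large untargeted compartment is masking a loss, so ordinary microCT analysis is appropriate.

Action:

1. Confirm that all scans used the same voxel size, acquisition settings and calibration.
2. Code the files so that the analyst cannot see genotype. Apply the planned exclusions for surgical damage or motion artifacts equally to both groups.
3. Orient the skulls consistently and center an identical volume of interest on each defect, covering the full thickness of the repair.
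4. Apply one mineral threshold throughout, and inspect the segmentation against the grayscale slices.
5. Record bone volume and open defect area at every time point. Calculate fractional closure as one minus the final open area divided by the initial open area.
6. Compare genotypes with the mouse as the experimental unit. Use a repeated-measures model for the time course, or a two-group test if week five was the planned endpoint.
7. Report the difference with its confidence interval, and compare that interval with the smallest effect that would matter biologically.

Resolution: If the interval excludes a meaningful loss, report that osteoblast deletion did not appreciably reduce repair over five weeks. If it is wide, describe the result as inconclusive and use the observed variability to size another cohort. Surface-by-surface histology is not required to support either statement.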